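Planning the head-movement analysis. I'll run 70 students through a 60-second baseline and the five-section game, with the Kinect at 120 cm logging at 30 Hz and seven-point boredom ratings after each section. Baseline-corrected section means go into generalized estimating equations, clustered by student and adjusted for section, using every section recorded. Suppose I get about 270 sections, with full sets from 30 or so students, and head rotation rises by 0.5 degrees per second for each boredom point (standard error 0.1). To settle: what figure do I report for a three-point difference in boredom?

I have about 270 of 350 possible sections, so roughly 23% are missing, spread over about 40 students. Keeping the incomplete sets makes sense, since these equations accept unequal cluster sizes and 70 or so students is enough for reasonable robust standard errors.

What I need to consider is why sections go missing. If the Kinect loses the face when a bored student turns away, I would preferentially lose high-rotation sections and probably flatten the slope. But a brief turn usually costs some frames, leaving a section mean available, and 120 cm is a workable tracking distance. To shift the slope appreciably, whole-section losses would have to depend substantially on movement beyond what boredom and section explain. Nothing here indicates that, though I can check the failure logs and whether the missing sections had unusual ratings.

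I am also treating the seven-point scale as linear. Strong curvature would make a change from one to four differ from a change from four to seven, but mild curvature leaves the slope a useful average. Adjusting for section already handles the shared drift in boredom and restlessness over the game.

So I multiply both the estimate and its standard error by three. I report that a three-point higher boredom rating is associated with 1.5 degrees per second more baseline-corrected head rotation, with a standard error of 0.3 and a 95% confidence interval of about 0.9 to 2.1. I describe it as a population-average association, adjusted for section, among the sections recorded.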